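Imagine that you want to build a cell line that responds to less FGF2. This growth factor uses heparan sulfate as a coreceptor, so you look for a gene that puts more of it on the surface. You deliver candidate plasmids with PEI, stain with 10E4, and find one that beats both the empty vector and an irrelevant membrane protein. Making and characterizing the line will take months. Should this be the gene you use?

Ask what your candidate actually beat. PEI pulls heparan sulfate proteoglycans off the surface by promoting their uptake. If your protein merely slows that process, it wins even though every well got the same dose. Months later, your stable line has no PEI to resist, and the advantage is gone.

So, before committing, deliver all three plasmids with Lipofectamine and with PEI, and leave some cells untreated. Harvest together without trypsin. Check that the lipid's empty-vector cells stain like untreated cells, and try electroporation if they don't. Check that surface expression is comparable, too, using a probe that doesn't bind heparan sulfate.

Now divide candidate by vector for each reagent, using background-subtracted medians. Subtract the lipid log ratio from the PEI log ratio, and put a confidence interval on that difference across independent transfections.

Does staining rise with both reagents and exceed untreated cells? Then build the line and test FGF2. Does it only recover toward untreated levels with PEI? That suggests protection, so hold off. We have little evidence on how common protection is, which is why you check.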